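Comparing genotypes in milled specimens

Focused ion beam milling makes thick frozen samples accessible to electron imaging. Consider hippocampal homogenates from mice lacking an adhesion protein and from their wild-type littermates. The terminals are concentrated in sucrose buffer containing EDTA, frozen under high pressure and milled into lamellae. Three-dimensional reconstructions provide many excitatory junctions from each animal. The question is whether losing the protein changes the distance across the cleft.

A single mean per genotype can mislead because the sample contains two kinds of junction. Those with an enclosed postsynaptic compartment usually measure close to the intact width of about 31 nm. Those with an open postsynaptic patch can reach about 40 nm with no visible damage to the density. Raising the open share from one quarter to three quarters would therefore add roughly 4 nm without either kind changing.

Classify before measuring, blind to genotype. A membrane with free ends inside the lamella is open, and one that encloses a compartment is sealed. If milling has removed the part needed to decide, record it as uncertain.

For each animal, tabulate the number and mean width of every class. Compare genotypes within classes, taking sealed junctions as the internal control, and confirm that sealed wild-type values resemble those of intact wild-type synapses. A shift seen only after pooling points to a changed mixture.

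The expected widths rest on sparse evidence from rat material. Establish whether they apply by calculating the open-minus-sealed difference animal by animal.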